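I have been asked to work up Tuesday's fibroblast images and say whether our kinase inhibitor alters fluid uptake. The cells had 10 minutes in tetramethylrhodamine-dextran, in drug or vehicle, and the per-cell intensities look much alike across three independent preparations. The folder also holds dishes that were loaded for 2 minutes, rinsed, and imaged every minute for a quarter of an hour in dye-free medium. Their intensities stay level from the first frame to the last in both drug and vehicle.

Can I take this similarity at face value? It would mislead me if the cells expelled dextran within minutes, because a drug that slowed both entry and exit could leave the total unchanged. I would then need a pulse of about 1 minute. But the rinsed dishes lose nothing over a period longer than my pulse, in either condition, so there is no appreciable exit to hide anything. The 10-minute values reflect entry. I will subtract background, average within each preparation, and report the treated-to-control ratio with its confidence interval.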